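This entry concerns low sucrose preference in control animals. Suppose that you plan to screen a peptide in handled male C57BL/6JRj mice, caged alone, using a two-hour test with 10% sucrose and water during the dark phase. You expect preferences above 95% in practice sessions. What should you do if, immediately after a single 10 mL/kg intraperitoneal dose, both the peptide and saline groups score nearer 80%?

**Check:** Look at the two drip-corrected volumes. Roughly unchanged sucrose, with water up from a trace to about half a milliliter in both groups, is the pattern an unfamiliar injection produces. Stress is the probable reason. The extra water enlarges the denominator of the preference score, so the drop does not establish anhedonia.

**Fix:** More handling or restraint practice will not prevent it. Take the normal water range from three or four stable, uninjected sessions. Then inject saline immediately before testing each day, continuing through to the next peptide dose. Allow around two weeks. Daily injections bring water back down, though they have not been shown to outperform other spacings.

**Confirm:** Count only sessions that follow an injection, since water can settle on rest days in mice that still react. As a working rule, look for three consecutive sessions in the normal range, and use them as the new baseline.

**Retest:** Once water has settled, repeat the peptide test with a same-day saline group, and report both intakes beside preference.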